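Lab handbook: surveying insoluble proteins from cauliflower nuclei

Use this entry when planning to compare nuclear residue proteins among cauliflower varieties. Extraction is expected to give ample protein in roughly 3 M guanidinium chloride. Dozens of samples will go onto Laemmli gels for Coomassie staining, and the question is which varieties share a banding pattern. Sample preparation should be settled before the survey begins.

1. Test recovery before committing to dozens of precipitations. Abundant fly nuclear matrix extracts run usably without cleanup, but that is not established for cauliflower. Split a similar, guanidinium-free protein mixture into four loads: untreated, untreated at half load, in 3 M guanidinium, and ethanol-precipitated from 3 M.
2. Add one volume of 5× Laemmli buffer to four of sample, boil, and load well apart, because uneven salt can distort lanes.
3. Run at 80 V until the dye enters the stacking gel and an aggregate forms. Expect this, since guanidinium precipitates dodecyl sulfate.
4. Disconnect the power, flush the wells, change the gel compartment's buffer, and finish. This handling is workable, although the test cannot show whether flushing is necessary.
5. Stain with Coomassie and judge only bands that weaken at half load, since the others could conceal loss.
6. If the guanidinium lane matches the full untreated lane, load the survey directly, with all samples matched at 3 M. If it is faint, distorted or missing bands, adopt whichever treatment matches better.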